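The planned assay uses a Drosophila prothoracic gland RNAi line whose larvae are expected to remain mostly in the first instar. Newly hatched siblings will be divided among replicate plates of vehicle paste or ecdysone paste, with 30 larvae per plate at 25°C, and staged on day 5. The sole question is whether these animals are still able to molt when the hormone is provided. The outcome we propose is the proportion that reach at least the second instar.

The proposed outcome will be used as it stands. A second-instar endpoint causes trouble when precursor feeding is used to find where hormone production fails. Larvae with a broadly weakened pathway mostly reach a small second instar on cholesterol or 7-dehydrocholesterol, and that can be mistaken for evidence of a supply defect. Such work calls for comparison with ecdysone at the third instar.

Here we ask only whether the animals can molt in response to hormone. One molt beyond what vehicle allows answers that question, and no position in the pathway will be inferred from it.

For each plate, we will divide the number reaching the second instar or later by the number placed. We will report the ecdysone minus vehicle difference with a confidence interval, treating plates as the replicates. The vehicle group accounts for any larvae that molt unaided. If the ecdysone group exceeds it by clearly more than the variation among plates, we will conclude that the larvae can still molt when given hormone.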